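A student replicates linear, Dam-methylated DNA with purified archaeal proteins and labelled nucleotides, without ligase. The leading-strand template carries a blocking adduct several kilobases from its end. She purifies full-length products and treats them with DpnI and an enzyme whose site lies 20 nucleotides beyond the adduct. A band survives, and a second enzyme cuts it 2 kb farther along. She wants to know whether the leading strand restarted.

**Has she demonstrated restart?**
No. Lagging-strand daughters can survive the nearby cut and are also duplex far downstream.

**How should she change the digest?**
She should stagger sites at about 20, 50 and 85 nucleotides and add the enzymes cumulatively. Re-priming gaps can span all three, although these thinly supported distances need calibrating for her primase.

**How does she identify the survivors?**
She should run native and then denaturing electrophoresis, choosing the shortest window that removes Okazaki fragments but retains both stalled and restart strands. Shorter gaps are lost, so recovery is a lower bound.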